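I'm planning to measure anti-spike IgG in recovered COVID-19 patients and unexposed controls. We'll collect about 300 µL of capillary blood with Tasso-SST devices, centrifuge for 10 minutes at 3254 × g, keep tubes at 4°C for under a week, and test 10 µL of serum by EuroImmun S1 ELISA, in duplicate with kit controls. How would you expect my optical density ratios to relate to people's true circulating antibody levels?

Let me start with the sample. Blood drawn through the skin can pick up some tissue fluid, so I wonder whether it would read lower than venous blood. To matter, that fluid would have to make up a substantial share of your 300 µL. The Tasso draws flowing blood under mild vacuum, so the share should be small, and tissue fluid contains some IgG itself. Even a rough allowance of 5% dilution would take a ratio of 3.0 to about 2.85, which is within ordinary ELISA variation and could only reclassify someone already at the cutoff. The separator gel doesn't appreciably remove IgG either, so I'm comfortable with the collection.

Your spin will separate the serum, and IgG is stable for a week at 4°C. You should recover roughly 100 to 150 µL, which is plenty for duplicates at the kit's 1:101 dilution.

The readout is sample optical density divided by that of the calibrator. It is semiquantitative, rising with anti-S1 IgG and flattening at high concentrations. Below 0.8 is negative, 1.1 or above is positive, and anything between is borderline.

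So I'd expect your ratios to track circulating antibody levels well and to closely match what venous serum would give. Unexposed, unvaccinated controls should nearly all be negative, while most recovered patients should be positive, with a wide spread reflecting the strength of their response and the time since infection.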